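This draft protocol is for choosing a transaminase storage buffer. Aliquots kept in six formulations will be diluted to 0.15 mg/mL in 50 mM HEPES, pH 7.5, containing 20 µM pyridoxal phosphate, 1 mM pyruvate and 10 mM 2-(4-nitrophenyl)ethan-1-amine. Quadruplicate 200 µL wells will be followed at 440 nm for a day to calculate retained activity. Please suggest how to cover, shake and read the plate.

Retained activity is a ratio, so twice the product must give twice the corrected signal. That cannot be assumed for any assay whose colour separates from solution. Grains of pigment shade one another, deflect light and drift out of the beam.

This donor reports turnover by forming a red precipitate. In an upright plate, the resulting opaque suspension could exaggerate or hide differences between formulations, and you might choose the wrong buffer. Renewing the cover would add a downward error wherever solid had adhered to it.

Adhesion is also the way out, because on clear adhesive film this particular product forms a transparent layer, quantitative up to 1.0 mM. I suggest adding these steps.

1. Include 0.1–1.0 mM pyruvate standards with fresh enzyme, and handle them exactly like the samples.
2. Seal every well tightly with optically clear PCR film, and record a baseline.
3. Incubate film side down at 37 °C and 600 rpm, with the liquid contacting the adhesive.
4. At each time point, turn the plate film side up and read through it at 440 nm, averaging nine positions per well.
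5. Invert and resume shaking. Never resuspend the solid or replace the film, which holds the accumulated signal.
6. After about 24 hours, fit a line to the completed, blank-corrected standards, and use it to convert each formulation's readings into a progress curve.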